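Under a cytometer's laser, a marmoset's sperm can glow although their DNA holds no detectable gene for the fluorescent protein. Evidence is sparse, but the source is possibly immune cells acquired before birth from a transgenic sibling. A breeder trusting the glow could choose the wrong father.

The difficulty is a general one. Fluorescent proteins are sturdy objects, and finding one doesn't establish that the thing it represents is there too.

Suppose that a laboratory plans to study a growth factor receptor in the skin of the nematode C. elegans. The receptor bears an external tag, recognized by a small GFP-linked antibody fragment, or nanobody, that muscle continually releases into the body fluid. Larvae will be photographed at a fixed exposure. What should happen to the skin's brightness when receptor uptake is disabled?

Once again a sturdy label is standing in for something else, with ample time for the two to part ways. The sperm's glow was taken to mean a gene, and this glow is taken to mean receptor on the surface. No transfer between siblings is needed here. The cell simply swallows labelled receptor, which may keep shining. Stop the swallowing and that store fades, giving the impression that the surface has emptied.

An ever-present nanobody thus records where receptor has been, and blocking uptake can make cells darker. This happens with the receptor DMA-1 in a worm neuron, probably because internal light dominates. To learn whether skin behaves similarly, first total the light in spots and the diffuse light in normal animals, then check the spots against an endosome marker such as RAB-7. Expect dimming and fewer spots if most light is internal, and possible brightening if most lies on the surface.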